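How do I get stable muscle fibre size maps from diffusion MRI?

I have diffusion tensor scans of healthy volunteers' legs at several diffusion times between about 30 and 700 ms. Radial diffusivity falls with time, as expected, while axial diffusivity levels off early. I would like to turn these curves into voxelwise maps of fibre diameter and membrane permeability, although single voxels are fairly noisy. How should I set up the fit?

Best answer: Use the random permeable barrier model, with free diffusivity D0, membrane time scale τ and membrane density ζ. Diameter is 2√(D0·τ)/ζ and permeability is √(D0/(4τ)).

Your axial plateau looks like a ready-made D0, but it is probably too high, which shrinks diameter and inflates permeability. Calibrate it first. Fit all three parameters freely to each person's radial diffusivity averaged over a large muscle region. Divide the fitted D0 by mean axial diffusivity above 50 ms, expecting about 0.9. Then fix each person's D0 to the cohort ratio times their axial mean.

Bound τ around the regional estimates, typically 350–750 ms. Match each voxel against 100 random dictionaries of 1,000 curves, with ζ from 0.1 to 3 and independent noise like yours, and take the median best match.

Refit with D0 shifted ±10%, and compare your histograms with random parameter draws, which also look realistic. Compare diameters only, since permeability mostly reflects D0 and your τ bounds. The 0.9 lacks histological confirmation, so keep the regional fits as a cross-check.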